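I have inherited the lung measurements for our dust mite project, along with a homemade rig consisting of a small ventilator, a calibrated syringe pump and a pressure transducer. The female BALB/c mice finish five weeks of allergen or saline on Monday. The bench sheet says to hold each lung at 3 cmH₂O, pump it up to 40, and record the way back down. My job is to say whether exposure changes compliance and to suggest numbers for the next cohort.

The size of the compliance deficit in these mice depends on the state from which the lung is inflated. A loop starting at 3 cmH₂O shows a loss of only about 6%, whereas one starting from a degassed lung shows about 35%. Both reach 40 cmH₂O, so the sheet's high peak pressure won't save me, whatever pump delivers it. The likely reason is that a fixed pressure leaves different amounts of air in different lungs, while degassing starts them all at zero.

I'll therefore make full-range compliance, C, my primary outcome and finish by Thursday. Waiting ten days would cost about half the deficit.

1. I'll leak-test the rig and record the sheet's loop first, since the mouse will not survive degassing.
2. With the animal deeply anesthetized, I'll ventilate with pure oxygen for about five minutes, then shut the tracheal stopcock for about five so the gas is absorbed.
3. I'll pump slowly to 40 cmH₂O. The volume delivered, corrected for gas compression in my rig, is total lung capacity (TLC).
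4. I'll withdraw to −10 cmH₂O. What stays inside is residual volume, and TLC minus that is vital capacity.
5. I'll fit C = ΔV/ΔP on the straight part of deflation, around 3–7 cmH₂O, keeping one window for all animals. I'll also express deflation volume at 10 cmH₂O as a percentage of TLC.

Each trace needs checking for leaks and incomplete degassing. I expect TLC to be down about a quarter, and C to be lowest where lavage eosinophils are highest.

Three or four mice per group may suffice, against dozens for the old loop. Those figures rest on one laboratory's experience, so I'll check them against this cohort's spread. My report will name each maneuver and won't claim remodeling, because fluid in the airspaces could also lower C.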